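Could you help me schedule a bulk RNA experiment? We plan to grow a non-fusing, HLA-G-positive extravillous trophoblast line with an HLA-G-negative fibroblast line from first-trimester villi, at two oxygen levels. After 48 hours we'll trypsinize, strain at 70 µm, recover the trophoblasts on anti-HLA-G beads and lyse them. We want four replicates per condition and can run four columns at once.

Relying on one marker does raise the question of what else it could collect, since any other population it recognizes would be read as your target. With digested villi, multinucleated syncytiotrophoblast fragments come through this selection, probably in part because they are weakly HLA-G-positive. They inflate hormone transcripts, so those preparations need time for microscopy and separation by size before lysis.

That requires syncytium in the starting material, however. Your trophoblasts don't fuse, and a fibroblast line brings no villous covering with it, so there is nothing to shed such fragments.

Schedule an ordinary harvest. Set up four independent pairs of cultures and process two pairs per run, keeping both oxygen levels together so that treatment isn't confounded with batch. Keep handling times equal, and wash and lyse each eluate straight away.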